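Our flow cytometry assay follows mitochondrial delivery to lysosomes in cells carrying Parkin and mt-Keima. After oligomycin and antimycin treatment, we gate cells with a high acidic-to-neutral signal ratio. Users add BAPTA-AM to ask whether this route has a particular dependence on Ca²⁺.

Select the chelator concentration by LC3 turnover before running the cytometer.

1. Compare vehicle, 2.5, 5 and 10 µM, with and without the mitochondrial inhibitors. Even 10 µM can impair general autophagy and thereby lower the Keima signal.
2. Incubate sister wells with or without 200 nM bafilomycin A1 for about 2 h, then blot. Their difference in normalized LC3-II measures flux, which one band cannot.
3. Use only concentrations preserving vehicle-like flux, because inhibition elsewhere cannot demonstrate specificity. Treat 5 µM as provisional until checked in your line.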